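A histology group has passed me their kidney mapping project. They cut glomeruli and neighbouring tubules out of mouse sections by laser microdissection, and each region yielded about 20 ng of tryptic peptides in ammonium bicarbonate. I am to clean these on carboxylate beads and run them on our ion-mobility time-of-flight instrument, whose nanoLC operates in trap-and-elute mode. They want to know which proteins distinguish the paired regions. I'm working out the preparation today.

Nanogram digests lose peptides during bead clean-up, probably to surfaces, and that happens before any detector sees them. So I need a carrier whichever spectrometer I use.

My first thought is SDS, but its tolerable level drops with input. The beads cope with 5% at 250 ng, whereas near 10 ng, 1% can broaden peaks and cost about three quarters of identifications. These regions are too close to that end.

I'll use polyethylene glycol (PEG), which can more than repay the loss, especially for hydrophobic peptides. I need a 2% aqueous stock with equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Each 14.25 µL of digest gets 0.75 µL, making 0.1%, before I add 6 µL of beads at 50 µg/µL and 399 µL acetonitrile. Washing and elution stay the same.

Support for this is thin and comes from plant material, so I'll first try 0, 0.01 and 0.1% in triplicate against unprocessed clean digest, keeping the lowest fully effective dose. The trap stays in, because the benefit without one is unestablished.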